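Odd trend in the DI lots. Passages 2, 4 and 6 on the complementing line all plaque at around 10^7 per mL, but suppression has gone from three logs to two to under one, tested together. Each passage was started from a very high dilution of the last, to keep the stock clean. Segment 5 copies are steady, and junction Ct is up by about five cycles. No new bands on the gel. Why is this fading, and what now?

You are most likely losing the DI segment through the high dilution passages. The line supplies the missing protein, so particles without that segment can still plaque. At high dilution they infect cells alone and multiply, with little co-infection to restore the segment. Five cycles against steady segment 5 means roughly 30-fold less junction per particle, which fits the fading suppression.

I'd check these, likeliest first:

1. Test for segment loss by running RT-qPCR on a retained region away from the junction in all three passages. A matching drop confirms it.

2. Exclude full-length virus from contamination or recombination by plaquing on the parental line and assaying the deleted region. Your gel could miss it, since short products amplify preferentially. If anything grows, discard those lots and review containment.

3. If the retained region holds steady and nothing grows, sequence the segment for changes at the junction or primer sites.

Meanwhile, stop using passages 4 and 6. Bank passage 2, or something earlier, once it passes the parental line check, and make every working lot in a single expansion from that seed. Start around 0.01 PFU per cell, and compare tenfold either side at small scale, since the best multiplicity may differ for your construct and going too high can also cost potency. Harvest each at its plaque titer peak, watching the gel for new deletions. If the seed also drifts, rederive it from plasmids.

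Release future lots on their junction to segment 5 ratio and suppression as well as plaque titer, which alone clearly doesn't track potency. Measure suppression in non-complementing cells at a challenge multiplicity near 0.01, because a heavy challenge can hide differences between lots.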